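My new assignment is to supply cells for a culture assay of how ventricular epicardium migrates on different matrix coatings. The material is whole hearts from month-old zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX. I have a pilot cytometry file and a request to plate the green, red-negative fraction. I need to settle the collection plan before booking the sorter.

First I will image intact hearts of this age and locate any green cells with faint mCherry, using single confocal sections. In 96 hpf larvae, some ventricular epicardial cells carry that signal, so rejecting red depletes them and probably enriches outflow tract cells. I could end up measuring migration in the wrong population. Whether juveniles share the signal needs checking. If I find double-positive epicardium, I will collect those live singlets too; otherwise the requested gate stands. Either way, I will trim off the outflow tract before dissociating.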